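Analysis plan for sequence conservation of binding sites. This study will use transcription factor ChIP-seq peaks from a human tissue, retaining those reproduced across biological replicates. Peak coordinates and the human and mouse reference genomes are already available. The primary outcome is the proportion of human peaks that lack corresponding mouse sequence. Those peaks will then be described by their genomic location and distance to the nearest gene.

The outcome is an absence of alignment, so every region a pipeline overlooks will inflate it. Even permissive liftOver overlooks many, and sources with similar mapping rates can overlook different ones. We will therefore use both liftOver (minMatch 0.1) and the independently built Ensembl EPO alignment (at least one base aligned to a mouse base), with assemblies matched. Peaks will count as non-alignable only if both fail. This may roughly halve the outcome. Because that expectation is weakly supported, we will report counts placed by both, each alone, and neither.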